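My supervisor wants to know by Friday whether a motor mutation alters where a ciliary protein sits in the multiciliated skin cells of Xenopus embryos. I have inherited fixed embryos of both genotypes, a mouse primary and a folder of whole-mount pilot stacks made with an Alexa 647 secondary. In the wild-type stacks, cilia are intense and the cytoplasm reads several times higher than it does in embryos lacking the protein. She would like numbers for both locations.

Before ordering anything, I want to know whether this stain could show a loss in each place. With cargo that piles up at its destination, the danger is a cytoplasmic pool below detection in every genotype. Partly working transport still lights up the cilia, and the mutant passes for normal. I would tackle that with biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

The pilot settles it, though. Wild-type cytoplasm sits comfortably above the target-deficient level, so the weaker pool is both visible and specific. I'll stay with Alexa 647, whose roughly proportional response suits the numbers she wants far better than an enzyme reaction would.

My plan for the week is as follows.

1. I'll match embryos by stage, then permeabilize and block them together, including target-deficient embryos and a tube that gets no primary.
2. I'll incubate overnight at 4°C in a single batch of primary at the pilot dilution.
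3. After thorough washing, I'll add the conjugated anti-mouse as in the pilot, keeping the tubes dark.
4. I'll wash again and mount in antifade with the flank against the coverslip.
5. I'll choose confocal settings that keep cilia below saturation and cytoplasm above background. If that takes two exposures, every embryo gets both.
6. I'll scan from the ciliary tips to the base of each cell.
7. With filenames masked, I'll measure cilia and cytoplasm separately, avoiding the planes just under the tuft, and subtract the corresponding control background.
8. I'll calculate one mean per compartment per embryo and compare genotypes on those values.

She will get two plots of intensity relative to wild type, each showing the spread among embryos. Everything I need is already in the fridge, so I can start the primary tonight.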